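Identical conditions favour whichever candidate works best near them. An ATPase mutant purified without ADP can appear unable to bind its partner, while wild type binds well. Purified with ADP, that mutant can regain binding, possibly because the nucleotide stabilises a fragile protein.

Likewise, a plant chitinase prepared routinely and assayed at pH 5 can digest chitin fragments but leave related bacterial signals untouched. Revised handling and a neutral assay reveal the missing activity, though the decisive change is unknown. In both cases a working control conceals an unsuitable setting.

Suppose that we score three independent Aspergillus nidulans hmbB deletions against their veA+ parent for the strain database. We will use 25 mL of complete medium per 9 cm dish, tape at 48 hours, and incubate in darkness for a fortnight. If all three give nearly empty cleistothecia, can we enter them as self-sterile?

The parent is our forgiving control, and aeration corresponds to the buffer. All three mutants would share any handicap, so their agreement could support a false entry.

These deletions make tiny, nearly barren bodies on taped or ordinary unsealed plates, but some full-sized ones on deep, unsealed agar. They probably need intermediate oxygen restriction. Before making an entry:

1. Pour 40–45 mL per dish for mutants and parent, and leave unsealed.
2. Run taped and ordinary unsealed plates alongside.
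3. Harvest at two, four and six weeks, measuring yield and viability. Spores become plentiful late, as viability falls.
4. Score large perimeter cleistothecia separately.
5. Record fertility with agar volume, closure, age and sampling position.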